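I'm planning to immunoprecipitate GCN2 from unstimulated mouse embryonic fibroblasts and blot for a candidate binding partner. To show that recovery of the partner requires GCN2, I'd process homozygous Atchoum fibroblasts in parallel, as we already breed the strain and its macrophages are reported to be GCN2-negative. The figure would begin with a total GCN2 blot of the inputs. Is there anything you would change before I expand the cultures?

Replace the control with fibroblasts carrying Eif2ak4^(tm1.2Dron), the exon 12 deletion, which show no GCN2. Atchoum fibroblasts give a total GCN2 band even when unstimulated, so your supposedly empty input would contain the bait. If your antibody captured it along with the partner, you could dismiss a real interaction as nonspecific binding.

Atchoum is a splice-donor substitution, and some of its transcripts probably still give rise to protein. You can't assume that this product is full-length or that it binds partners normally. Other splice alleles often do behave as nulls, but that has to be shown in the cells at hand.

Before scaling up, blot untreated Atchoum and deletion cells, lysed in your immunoprecipitation buffer, next to a wild-type dilution series. Use a total GCN2 antibody directed outside any skipped exons. Expect signal in wild type and Atchoum only, and try a different antibody if the deletion shares the band. Note the lowest wild-type load you can detect, then expand the deletion cells and their matched wild type for the pull-down.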